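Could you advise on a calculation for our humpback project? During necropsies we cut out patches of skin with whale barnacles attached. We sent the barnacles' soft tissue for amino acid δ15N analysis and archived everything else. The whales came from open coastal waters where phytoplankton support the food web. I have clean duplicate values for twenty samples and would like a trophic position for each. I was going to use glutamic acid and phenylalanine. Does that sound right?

Yes, go ahead. That pair gives trouble when the tissue analysed is a cetacean's own, because the gap between the two widens less per trophic step than the equation assumes. Proline can help there, although results are mixed across labs and need checking against known diets. Your measurements come from barnacles, which ride on the whale but filter plankton from the water. Their food has not passed through its metabolism.

1. Confirm that both peaks are large enough for duplicates to agree, then average the duplicates.
2. Calculate TP = 1 + (Glu − Phe − 3.4)/7.6. The 3.4‰ term is the offset in algae, which fits your food web, and 7.6‰ is the enrichment per step.
3. Carry the analytical error and the uncertainty in both constants into each estimate.
4. Compare the results with what a plankton diet implies. An animal eating algae and small zooplankton should sit at roughly 2 to 3.

Values in that range need no correction. Report them as the barnacles' trophic positions.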